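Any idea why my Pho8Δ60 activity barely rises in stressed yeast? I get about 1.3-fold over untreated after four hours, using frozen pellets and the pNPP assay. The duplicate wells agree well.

My best bet is that the stress is a weak inducer of bulk autophagy, or that high background is masking the rise. The quickest test is to run untreated, stressed and four-hour nitrogen-starved (SD-N) cells together, ideally in both your strain and an atg1Δ version. Starvation should give a severalfold, Atg1-dependent increase. Matching wells only show that your pipetting is consistent.

If starvation works, your 1.3-fold may be real. Try a dose range and time points out to eight hours or more, with three independent cultures and a viability check. Stresses that block translation can also limit the response, and selective autophagy barely registers in this assay.

If untreated and atg1Δ values are high, check that the strain is pho13Δ, because Pho13 also hydrolyses pNPP, and that full-length PHO8 is gone. With PHO13 present, switch to the fluorescent α-naphthyl phosphate assay. If only untreated wild type is high, the cultures were probably too dense, so keep them below OD 1, including at harvest.

If everything is low, check bead lysis under the microscope, use fresh pNPP, and include magnesium and zinc, with no EDTA, phosphate or phosphatase inhibitors. The strain also needs PEP4 to activate the reporter. Freezing pellets is normally fine.

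Subtract substrate and lysate blanks, stay in the linear range and normalise to protein. If it's still ambiguous, use GFP-Atg8 cleavage, which often detects weaker induction. If your stress is DTT, though, both assays may read low, because it can inhibit the vacuolar proteases that activate Pho8Δ60 and release free GFP. In that case, image GFP-Atg8 with a vacuole marker such as FM4-64. Clear vacuolar accumulation with little cleavage would suggest that the reporter is arriving but isn't being processed.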